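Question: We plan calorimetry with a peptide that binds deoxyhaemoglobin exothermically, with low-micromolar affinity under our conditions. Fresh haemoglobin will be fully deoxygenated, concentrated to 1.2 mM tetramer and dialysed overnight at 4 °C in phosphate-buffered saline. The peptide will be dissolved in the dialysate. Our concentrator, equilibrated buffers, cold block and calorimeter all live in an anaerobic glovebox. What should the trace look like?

Best answer: A long pause before measurement is worth examining, since proteins can change while stored. Antigen-coated assay beads drift over weeks of refrigeration, probably for that reason. Your schedule resembles one in which millimolar oxyhaemoglobin loses detectable binding overnight unless protected with 1 mM β-mercaptoethanol, probably because it generates superoxide and peroxide.

Both oxidants are made from oxygen, however. You remove that before concentrating and exclude it afterwards, so the reaction has no starting material.

Go ahead in plain buffer. Expect exothermic peaks that shrink towards the heat of dilution as the peptide in the cell saturates. Run the ordinary haemoglobin-into-dialysate blank with identical injections, subtract it, and fit the remaining heats.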